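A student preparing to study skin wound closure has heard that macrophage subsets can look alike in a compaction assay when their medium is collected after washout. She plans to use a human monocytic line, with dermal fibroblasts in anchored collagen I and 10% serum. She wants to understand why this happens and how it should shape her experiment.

**1. Why do the subset differences disappear?**

In one such line at least, 0–24 hour medium separates the subsets and 24–48 hour medium does not clearly do so. TNF-α, IL-1β and IL-18 are largely absent from the later medium, while IL-8, MCP-1 and TGF-β persist. Discarding that early burst probably explains the lost M1 difference. It cannot explain why M2a and M2c become alike.

**2. Why not just use early medium?**

It still contains the polarising agents. LPS plus IFN-γ alters compaction directly, so although the pair does not reproduce early M1 medium, it confounds any claim about secretion.

**3. What should she do?**

She should compare 72-hour compaction, at matched serum, in both collections, plain medium and each subset's agents pre-incubated cell-free for 24 hours. If late medium resolves her subsets, she should use it. If only early medium does, and the agents cannot account for it, she should quantify factors in three early batches and test agent-free cocktails made to the means.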